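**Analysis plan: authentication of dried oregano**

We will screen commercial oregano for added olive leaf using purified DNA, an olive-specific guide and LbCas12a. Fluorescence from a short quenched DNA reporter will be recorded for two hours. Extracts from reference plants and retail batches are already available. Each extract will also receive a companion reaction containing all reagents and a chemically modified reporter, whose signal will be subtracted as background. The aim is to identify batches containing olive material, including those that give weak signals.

**Reporter selection.** The companion reporter will contain locked nucleic acid (LNA) at all positions. Complete 2′-O-methyl or phosphorothioate modification is unsuitable because activated LbCas12a still cleaves such reporters. Their fluorescence would increase in olive-positive extracts, and subtraction would remove part of the true signal. Partial LNA designs are also excluded, since they retard cleavage or concentrate it at certain sites without preventing it.

**Qualification.** Support for this choice is narrow, and results differ among laboratories. The analyst will therefore verify protection before processing retail samples.

1. Prepare strongly activated reactions at 37 °C containing 50 nM LbCas12a, 50 nM guide and 20 nM olive target.
2. Monitor the LNA reporter and the DNA reporter separately, each at 200 nM, for three hours. Include matching wells lacking target.
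3. Compute the fraction cleaved at each time as (F − F0)/(Fmax − F0). F denotes fluorescence with target, F0 denotes the same reporter without target, and Fmax denotes fully digested DNA reporter of equal concentration and identical labeling.
4. Run a further time course with 500 nM reporter. Heat each aliquot at 65 °C for 10 minutes, then resolve it on a 20 percent polyacrylamide gel containing 8 M urea.

**Acceptance.** The LNA reporter passes if its cleaved fraction remains indistinguishable from zero, its full-length band persists, and no smaller products appear. The DNA reporter must rise strongly in the same run, since inactive enzyme would make any candidate appear protected. Background subtraction will proceed only after all these conditions are met.

**Scope.** Qualification will be repeated for crude herb extracts, a different Cas enzyme, or longer or structured reporters. Any 2′-O-methyl or phosphorothioate reporter run for comparison will have its cleavage measured directly, as no established rate exists from which to derive a correction.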